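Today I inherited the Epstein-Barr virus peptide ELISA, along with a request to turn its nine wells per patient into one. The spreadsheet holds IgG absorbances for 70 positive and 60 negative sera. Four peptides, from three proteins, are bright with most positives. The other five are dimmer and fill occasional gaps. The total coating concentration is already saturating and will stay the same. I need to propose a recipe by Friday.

My instinct is to pick whichever set covers every positive in the spreadsheet, but that assumes each signal survives pooling. I should expect a serum to read lower than it did on its best peptide. Having plenty of antigen is no protection, since the likely problem is that an antibody's second arm rarely finds a matching neighbor. Bright responses have room to fall, while dim ones may drop under the cutoff.

My starting recipe is therefore the four bright peptides, each at a quarter of the total. I will plate it alongside the nine singles, using the same sera and detection reagents, and make sure the weak and one-peptide reactors are included. After subtracting each serum's peptide-free well, I will set a separate threshold for every recipe from the negatives. A fifth peptide earns its place only if it rescues more patients than it costs at unchanged specificity.

Experience with small pools is not uniform across labs, so Friday's recipe is provisional until fresh sera show how it compares with all nine wells and the best single one.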